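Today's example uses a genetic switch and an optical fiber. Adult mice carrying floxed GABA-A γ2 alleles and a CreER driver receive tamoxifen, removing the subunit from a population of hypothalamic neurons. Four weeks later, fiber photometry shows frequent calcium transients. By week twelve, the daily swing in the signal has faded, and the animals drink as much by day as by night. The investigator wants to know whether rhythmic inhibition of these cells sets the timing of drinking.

Traces like these can arise when neurons first lose inhibition and then die from weeks of overactivity. The fiber pools whatever fluorescence remains, so flatness cannot distinguish missing cells from unresponsive ones. Such death is not established for every population. Check by staining for cleaved caspase-3 and counting neurons independently of the sensor at four, eight and twelve weeks, alongside tamoxifen-treated CreER controls. To test rhythmic inhibition, have the same adult switch also activate a constantly expressed γ2 copy. Verify steady inhibition and survival to the end before interpreting drinking.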